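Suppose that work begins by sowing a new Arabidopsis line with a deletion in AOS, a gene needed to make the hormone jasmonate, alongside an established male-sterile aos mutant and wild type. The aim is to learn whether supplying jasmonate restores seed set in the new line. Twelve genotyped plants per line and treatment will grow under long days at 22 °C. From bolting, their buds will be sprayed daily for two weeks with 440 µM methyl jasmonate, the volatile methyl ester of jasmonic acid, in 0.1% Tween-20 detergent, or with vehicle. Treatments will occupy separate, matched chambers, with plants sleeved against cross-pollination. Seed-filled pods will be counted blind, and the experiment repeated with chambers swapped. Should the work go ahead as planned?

AOS acts early in jasmonate synthesis, so its deletion removes the hormone while leaving perception intact. Applied methyl jasmonate is hydrolyzed to jasmonic acid and joined to isoleucine to give the active signal, and neither step needs AOS. The spray therefore enters the pathway beyond the block. A concentration of 440 µM is about 0.01%, a normal strength for restoring fertility, and the detergent helps it wet the waxy buds.

Timing could matter because buds respond only during a short period before opening. However, an inflorescence produces flowers continuously, so daily spraying for two weeks will catch many at the right stage. Flowers maturing after treatment ends may be sterile again, but that would not erase the filled pods below them. The established mutant also shows whether delivery worked, making a failure in the new line interpretable. Any growth inhibition or reduced fertility from repeated dosing will be visible in treated wild type.

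Volatility could allow the hormone to rescue vehicle controls sharing the same air, but separate chambers remove that route. Separation does tie treatment to chamber within a run, and the swapped repeat addresses this, since a chamber effect would stay with the chamber while a hormone effect would follow the spray. Twelve plants per group are ample for the expected contrast between almost no filled pods and many, and blind counting limits bias over borderline pods.

Stray pollen is the remaining way to obtain misleading seed, because aos mutants are female-fertile and wild-type plants will be nearby. Arabidopsis sheds little pollen into the air, and sleeves prevent contact between flowers. Any residual crossing, or fertility caused by wetting and handling, would also appear in the vehicle-treated mutants. Genotyping excludes fertile heterozygotes that might otherwise be mistaken for rescued plants.

The design is very likely to give a clear answer about whether jasmonate restores seed set in the new line. The work should go ahead as planned.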